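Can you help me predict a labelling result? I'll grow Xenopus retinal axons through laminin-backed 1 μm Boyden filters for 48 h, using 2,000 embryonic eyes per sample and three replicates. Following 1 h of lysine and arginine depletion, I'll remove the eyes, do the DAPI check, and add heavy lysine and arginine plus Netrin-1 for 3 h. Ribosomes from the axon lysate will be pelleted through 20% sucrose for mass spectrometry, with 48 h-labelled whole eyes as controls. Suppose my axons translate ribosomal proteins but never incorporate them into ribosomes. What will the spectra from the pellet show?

Let's follow the label. Every ribosome present before the pulse is light. Under your assumption, newly made ribosomal proteins are heavy but remain free, and being small, they should stay above the sucrose. So we need to ask how else label could reach the pellet.

Could stray cell bodies assemble heavy ribosomes? The 1 μm pores hold back somata, the eyes come off before labelling, and DAPI checks for survivors. A cell replacing very roughly 5% of its ribosomes during the pulse would give a 1% signal only if such cells supplied a fifth of the pellet. That much contamination should be obvious.

Next, we have unfinished heavy chains, which really do pellet with the ribosomes translating them. But each ribosome carries at most one, alongside about 80 complete light proteins. If roughly a tenth of ribosomes were making ribosomal proteins, spread across 80 kinds, we'd get around one heavy chain per thousand light copies. A favoured transcript could give several times more, with a bias towards N-terminal peptides. That is near or below ordinary SILAC detection, although it could produce occasional heavy identifications.

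Finally, finished ribosomal proteins are basic and can stick to RNA or aggregate. They accumulate for three hours, so this route could exceed the unfinished chains in a low-salt preparation. You haven't specified the buffer, but roughly 300–500 mM KCl with magnesium should remove most loose binding.

We should therefore see overwhelmingly light ribosomal peptides, with heavy partners absent or at trace levels, while the labelled eyes show clear heavy peaks. Those partners sit 8 Da higher for lysine and 10 Da for arginine with the usual labels. A trace heavy peak alone would not establish incorporation, so we'd check whether it survives puromycin release and a high-salt wash. We'd also keep the supernatant, where heavy ribosomal peptides would confirm that translation occurred.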